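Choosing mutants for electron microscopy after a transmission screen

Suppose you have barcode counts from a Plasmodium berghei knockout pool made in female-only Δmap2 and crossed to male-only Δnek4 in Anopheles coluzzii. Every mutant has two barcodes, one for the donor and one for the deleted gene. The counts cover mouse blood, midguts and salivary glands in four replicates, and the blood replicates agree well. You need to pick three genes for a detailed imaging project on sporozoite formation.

Most people would sort the genes by depletion from blood to glands and take the top three, reassured by the blood replicates. But in this cross and mosquito, the Δmap2 barcode stays steady in blood, then sinks below its expected 50% and scatters widely in oocysts and sporozoites.

Before ranking, calculate donor barcode reads divided by all barcode reads for every sample. If the mosquito values stay near half, make your shortlist. If they are low or erratic, treat the hits as provisional, since it is unsettled whether the drop distorts results for individual genes.

If you repeat the screen, build it in Δhap2, which detects known transmission defects, though it misses genes rescued by the male's intact copy. Pilot it first, measuring the same fraction in midguts 12 days and glands 21 days after feeding. Count oocysts too, because losing both barcodes equally leaves the fraction unchanged.

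If you keep a dataset with abnormal fractions, knock out each candidate individually and book microscope time only for those whose defect is confirmed.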